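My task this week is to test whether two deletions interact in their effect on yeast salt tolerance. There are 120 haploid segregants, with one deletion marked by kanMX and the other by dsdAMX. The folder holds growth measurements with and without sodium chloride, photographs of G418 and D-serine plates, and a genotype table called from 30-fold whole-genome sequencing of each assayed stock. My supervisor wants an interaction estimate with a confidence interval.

Seeing dsdAMX makes me ask where the genotypes came from. When they are read from growth on D-serine, they can contain enough mistakes to weaken or distort an interaction, without upsetting the controls or segregation ratios. That is when I would type every strain by PCR.

These calls come from sequencing every stock that was phenotyped. Growth on D-serine never entered the table, so extra PCR is unnecessary and I'll use the genotypes as supplied.

I'll join the tables by strain identifier, leave any uncalled genotypes missing, and count the four classes. For each strain, I'll take the log of growth in salt divided by growth without it, averaging replicates so each segregant counts once. Then I'll fit y = b0 + b1A + b2B + b3AB, where A and B are 1 for deleted and 0 for intact. After looking at the residuals, I'll report b3 with its 95% interval, about two standard errors either side, and a plot of the four groups.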